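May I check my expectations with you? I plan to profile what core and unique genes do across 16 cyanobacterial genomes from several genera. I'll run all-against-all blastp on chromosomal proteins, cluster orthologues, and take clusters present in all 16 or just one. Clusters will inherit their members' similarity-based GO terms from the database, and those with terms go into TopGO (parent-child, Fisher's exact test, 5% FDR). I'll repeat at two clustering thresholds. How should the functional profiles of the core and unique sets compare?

The natural expectation is a core enriched for translation, central metabolism, cofactor synthesis and photosynthesis, with unique genes favouring defence, transposition, surface modification and niche adaptation.

But I have to ask which clusters will reach TopGO. Similarity-based terms require a resemblance to something characterised. Most core proteins have that, whereas genes found in just one cyanobacterium are often hypothetical proteins with no terms. Your filter will therefore retain most of the core and probably discard most of the unique set. The survivors will be a biased sample, favouring recognisable families such as transposases, restriction enzymes and glycosyltransferases. Neither FDR control nor a second clustering threshold restores the missing functions.

So the core prediction holds, but the comparison won't tell you what unique genes generally do. Expect many strong core enrichments and a short list for the unique set, describing only its annotated minority. Report the annotated fraction of each set, show unknown function as its own category, and don't interpret missing terms as missing functions.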